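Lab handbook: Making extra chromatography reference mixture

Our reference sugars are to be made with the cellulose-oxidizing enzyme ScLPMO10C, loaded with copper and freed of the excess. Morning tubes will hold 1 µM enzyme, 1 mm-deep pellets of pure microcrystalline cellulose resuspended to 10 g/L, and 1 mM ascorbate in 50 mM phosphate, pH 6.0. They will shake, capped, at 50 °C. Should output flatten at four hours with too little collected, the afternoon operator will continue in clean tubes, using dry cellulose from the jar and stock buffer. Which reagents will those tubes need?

A first plateau in this ScLPMO10C recipe leaves usable reductant in the liquid, which is why enzyme alone revives it and accompanying ascorbate lowers the yield. The afternoon tubes inherit none of that liquid, so they take the full recipe.

1. Suspend the unused cellulose at 10 g/L in the phosphate buffer to match the morning batch.
2. Add 1 µM enzyme to supply the catalyst.
3. Add 1 mM ascorbate, because pure cellulose brings no reductant with it.
4. Cap the tubes against evaporation and shake them at 50 °C as usual.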